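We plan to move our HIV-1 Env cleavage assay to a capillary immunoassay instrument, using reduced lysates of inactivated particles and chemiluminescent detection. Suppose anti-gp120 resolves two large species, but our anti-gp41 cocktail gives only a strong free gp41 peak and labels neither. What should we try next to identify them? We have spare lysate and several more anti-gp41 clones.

Consider what that strong peak would certify: detection of one form of the target. A method can work beautifully on one variant and be blind to its neighbour. Plankton ecologists count the symbiont *Richelia* by its orange glow, yet in one diatom host it sometimes glows red, for unknown reasons. Those hosts look empty while others on the filter show their symbionts clearly.

Your larger species could similarly look empty of gp41, and calling it gp120 would exaggerate cleavage. I can only suspect this in capillaries, where apparent sizes also differ.

On conventional blots, a cocktail can miss uncleaved gp160 near 140 kDa, and pooling more clones is no safeguard. Treat the larger species as putative precursor and blot it with 2F5, an antibody to the membrane-proximal external region, at 2 µg/ml. Check your strain's epitope and include Env-free particles. Faint specific staining confined to the upper band supports precursor. A blank means nothing unless a comparable amount of known gp160 shows up.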